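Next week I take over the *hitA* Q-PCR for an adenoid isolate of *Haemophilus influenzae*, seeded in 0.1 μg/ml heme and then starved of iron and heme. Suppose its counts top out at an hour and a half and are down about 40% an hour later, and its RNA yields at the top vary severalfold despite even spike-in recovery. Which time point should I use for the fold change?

If I simply picked the peak, I'd report a fold change from RNA already too erratic to support one. The mild decline afterward is no reassurance, and I can't assume an earlier sample is safe, since the onset isn't established. This pattern comes from too little heme in the seed. In sensitive strains, 2 μg/ml preserves viability and gives consistent transcripts. I'll reseed at that level, count every 30 minutes until at least 40 minutes past my last sample, and report *hitA* only once replicate yields and normalized expression agree.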